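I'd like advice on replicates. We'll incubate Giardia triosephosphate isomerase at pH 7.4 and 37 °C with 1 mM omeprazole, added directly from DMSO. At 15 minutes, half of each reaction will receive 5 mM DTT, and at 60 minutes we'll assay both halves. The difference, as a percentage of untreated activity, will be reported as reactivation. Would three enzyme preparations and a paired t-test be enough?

Before choosing a sample size, look at what the subtraction measures. You intervene in a process that is still running, then compare with a sample in which it continues. Merely stopping the process will open a gap. Calling that gap repair relies on a mechanism, and mechanisms established for an activated drug may not hold for the unactivated one.

Your omeprazole never encounters the acid that prepares it to form a reducible disulfide. With a half-life near 15 minutes, about half the activity will remain when DTT goes in, while the other tube will fall to roughly 6% by the hour. You could report over 40% reactivation without reviving any enzyme, and replication would only make the error more convincing.

That is the outcome to expect here. At neutral pH, unacidified omeprazole forms reduction-resistant adducts on this enzyme's cysteines, probably through benzimidazole carbon 2. DTT quenches free drug, but lost activity and thiols stay lost.

Assay each reaction immediately before adding DTT, and define reactivation as a subsequent rise above that value. Make additions at about 75%, 50% and 20% residual activity, following each over time beside the DTT-free tube. Start with your three preparations, and report any flat trace as protection from further inactivation.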